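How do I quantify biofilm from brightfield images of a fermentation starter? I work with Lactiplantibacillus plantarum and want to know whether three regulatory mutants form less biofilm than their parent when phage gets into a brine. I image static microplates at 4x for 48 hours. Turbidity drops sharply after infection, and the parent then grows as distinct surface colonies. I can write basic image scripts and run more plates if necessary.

Run another plate, because your script needs a biological definition of what to ignore. After extensive lysis, cells that make little matrix can form large aggregates that the parent does not. Selecting all dark pixels counts these as biofilm, so a defective mutant can equal or beat its parent. Support for this is limited to a different species and phage, so step 1 determines whether you need the size filter.

1. Grow a strain lacking essential matrix synthesis genes beside your others, with and without phage, for the full 48 hours. This matters most. Redundant matrices may require several deletions. Your regulatory mutants cannot stand in, and blanks or uninfected wells may never show the aggregates.

2. Invert each frame, normalize local contrast, apply a Gaussian blur, threshold at one fixed value, and median-filter the mask. The normalization favors compact colonies over broad structures.

3. Measure connected components over time in infected matrix-null wells and parental wells. The false objects may be the larger ones, so despeckling is insufficient.

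4. Choose a maximum area that rejects them while keeping mature parental colonies. Derive it from your own images and use it for every well.

5. Sum inverted image intensity inside the retained mask to get biomass. Report excluded aggregates separately, as they are a real phenotype.

6. Test wells you did not tune on before locking the settings. The infected null should score near zero, while merged parental colonies and small mutant colonies should survive. Check that slightly different cutoffs give the same conclusion.

7. Confirm the strain order with a matrix stain or gene reporter. A filter designed to remove mutant objects cannot itself prove a defect.

If colonies become confluent or overlap the aggregates in size, label the matrix instead. If genuine communities are very large, also skip local normalization: fit a Gaussian mixture to the intensities, subtract the lowest component mean, and apply a fixed threshold.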